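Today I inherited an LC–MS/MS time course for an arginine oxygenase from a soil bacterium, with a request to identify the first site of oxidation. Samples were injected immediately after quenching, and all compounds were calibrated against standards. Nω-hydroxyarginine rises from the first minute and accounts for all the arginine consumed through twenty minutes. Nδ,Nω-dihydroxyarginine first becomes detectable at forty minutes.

I would hesitate if the monohydroxy compound appeared alongside or after dihydroxyarginine, which can revert without enzyme and create a false intermediate. That would call for letting the protein-free samples stand and measuring them again. Here, however, the Nω isomer accumulates well before there is any dihydroxyarginine to break down, and it closes the early mass balance. I can read the time course in the ordinary way. I'll assign Nω as the first site, take its initial rate from the early linear points, and draw the second hydroxylation after it.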